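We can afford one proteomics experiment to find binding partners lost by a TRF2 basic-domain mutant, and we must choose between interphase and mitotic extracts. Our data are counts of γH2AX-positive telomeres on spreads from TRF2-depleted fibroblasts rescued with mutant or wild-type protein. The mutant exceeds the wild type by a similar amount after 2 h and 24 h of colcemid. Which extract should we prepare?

A focus on a metaphase telomere carries no record of when it formed. Write the mutant's excess over wild-type rescue as H for inherited foci, A for foci acquired early in mitosis and L for later ones. Then, approximately:

Excess at 2 h = H + A

Excess at 24 h = H + A + L

Similar excesses show only that L is small. Choosing interphase extracts assumes that A is zero, because deprotection normally takes about four hours of arrest. Yet one TRF2 substitution can apparently shorten that delay, so A could be the whole signal.

Separating H from A requires another observation. Score 45 untreated interphase nuclei per line in each of three replicates, confirming that knockdown raises foci and wild-type rescue suppresses them. Calculate mutant minus wild-type means within nuclei, since spreads detect foci differently.

A nuclear excess supports some contribution from H and justifies interphase extracts. Normal nuclei point to A, so choose mitotic extracts. This timing is inferred from fixed cells, so check G2 nuclei and shorter arrests before spending the budget.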